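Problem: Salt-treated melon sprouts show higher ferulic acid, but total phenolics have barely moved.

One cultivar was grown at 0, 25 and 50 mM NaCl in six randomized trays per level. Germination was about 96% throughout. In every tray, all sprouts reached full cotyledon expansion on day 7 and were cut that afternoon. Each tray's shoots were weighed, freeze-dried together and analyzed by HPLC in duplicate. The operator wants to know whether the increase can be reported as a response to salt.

All the sprouts reached the harvest stage on the same day, at every salt level. One combined sample per tray is therefore appropriate.

Combining sprouts causes trouble when a lot germinates unevenly and picks made about a week apart go into one sample. Early and late sprouts can differ in phenolics more than salt treatments do, and can respond differently. Salt can also enlarge the late share, changing the tray's concentration without changing either group. Such cohorts need separate sampling and their own term in the model. Here there is no late cohort, and similar germination across treatments gives no sign that one was left behind.

Proceed with the ordinary analysis.

1. Confirm the ferulic acid peak against a standard. Check that blanks are clean and that samples fall within the calibration range.
2. Convert each reading to a dry-mass basis by multiplying the extract concentration by the extract volume and any dilution factor, then dividing by the mass extracted.
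3. Average the duplicates. The tray is the experimental unit, so there are six replicates per level.
4. Run a one-way analysis of variance with salt as the factor. Inspect the residuals, and take logarithms if the spread grows with the mean. With one value per tray, no random tray effect is needed.
5. Compare each salt level with the control using Dunnett's test. If ferulic acid was picked out from many compounds, adjust for that screening too.
6. Report the differences with confidence intervals, together with germination, harvest day and shoot dry mass.

A steady total does not contradict the result. One compound may be a small part of the sum, or others may have fallen, so show the individual compounds as well. If the increase passes these checks, report it as an effect of salt on shoot ferulic acid concentration in this cultivar.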